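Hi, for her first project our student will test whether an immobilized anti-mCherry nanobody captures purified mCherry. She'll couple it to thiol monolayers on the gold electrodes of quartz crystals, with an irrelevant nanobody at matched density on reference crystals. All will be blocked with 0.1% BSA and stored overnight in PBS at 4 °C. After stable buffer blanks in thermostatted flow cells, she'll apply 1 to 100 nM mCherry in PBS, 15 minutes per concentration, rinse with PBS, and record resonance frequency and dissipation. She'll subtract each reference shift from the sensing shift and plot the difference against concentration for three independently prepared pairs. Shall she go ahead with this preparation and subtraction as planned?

I need the difference between crystals to reflect capture by the nanobody, so I want to know what else could make the two respond unequally. Both have the same monolayer, nanobody density, blocking and overnight storage. Nonspecific adsorption should therefore be similar, and an irrelevant nanobody gives mCherry no particular reason to bind the reference.

Could the injection itself shift the baseline? At about 27 kDa, 100 nM mCherry is only 2.7 micrograms per millilitre, far too little to change viscosity or density appreciably. Sample and rinse are both PBS, the cells are thermostatted, and any small bulk effect would appear on both crystals. Loosely held BSA might wash off unequally, or the crystals might drift after cold storage, but either would show up in the buffer blanks, which must be stable before she starts. Such dilute mCherry is unlikely to displace much of the BSA that remains.

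Next I should check the signal size. If she captures an illustrative two picomoles per square centimetre, that is about 54 nanograms per square centimetre, or 3 Hz on a 5 MHz crystal before counting coupled water. A stable instrument can resolve that. Water and film softness complicate conversion to mass, but she is plotting frequency differences and already recording dissipation. Nanobodies are generally robust, so a night in cold PBS should cost little activity.

Fifteen minutes may not bring the lowest concentrations to equilibrium, and tightly bound mCherry will accumulate across successive steps. That would matter if she were extracting an affinity from the curve. Her question is whether capture happens, and a growing differential shift that persists through the rinse answers it. Three independently prepared pairs will show whether one odd surface is responsible.

I see no appreciable risk that this preparation or subtraction would create or conceal capture. She should go ahead as planned.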